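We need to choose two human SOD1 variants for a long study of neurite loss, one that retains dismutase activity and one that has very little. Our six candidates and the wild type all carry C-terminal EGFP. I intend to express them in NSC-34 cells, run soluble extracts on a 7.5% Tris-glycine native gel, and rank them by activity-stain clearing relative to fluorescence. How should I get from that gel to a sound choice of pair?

Reclone the candidates and the wild type as SOD1-tdTomato fusions before you rank anything. In NSC-34 extracts on this gel, human SOD1-EGFP migrates too close to endogenous mouse SOD1 for accurate densitometry. Both enzymes clear the stain, so a nearly dead variant can appear to retain activity. A weakly expressed one is especially risky, because the borrowed clearing is divided by a small fluorescence value. The scan will look clean, since it cannot show the mouse protein, and you could spend months on the wrong pair.

Here is how I would proceed.

1. Transfect the seven tdTomato constructs in parallel, and handle an untransfected culture identically. Prepare soluble extracts without denaturing them.
2. Pour a native Tris-glycine gel with 7.5% resolving and 4.5% stacking layers, each at pH 8.8. Load equal total protein, including the untransfected extract.
3. Run at 4°C, starting with 60 V for 30 minutes and continuing with 125 V for 2.5 hours.
4. Record the tdTomato fluorescence, and only then stain that gel for activity.
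5. Align the two images. Use the untransfected lane to find mouse SOD1, and keep that band outside every measurement.
6. Divide each fusion's clearing by its matching fluorescence, and express the ratio relative to wild-type SOD1-tdTomato on the same gel.
7. Repeat with independent transfections to see whether the ranking holds.

I suggest tdTomato because in working use its activity bands are distinguishable from the mouse band and can be quantified. That experience is not a head-to-head test of the tags' accuracy, nor proof that tdTomato has no effect on activity or dimerization, so describe your ranking as one of tagged proteins.

You can still use the EGFP versions to image neurites and for denaturing anti-GFP blots. Choose the pair from the tdTomato gels, taking the variant consistently nearest wild type and the one consistently lowest.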